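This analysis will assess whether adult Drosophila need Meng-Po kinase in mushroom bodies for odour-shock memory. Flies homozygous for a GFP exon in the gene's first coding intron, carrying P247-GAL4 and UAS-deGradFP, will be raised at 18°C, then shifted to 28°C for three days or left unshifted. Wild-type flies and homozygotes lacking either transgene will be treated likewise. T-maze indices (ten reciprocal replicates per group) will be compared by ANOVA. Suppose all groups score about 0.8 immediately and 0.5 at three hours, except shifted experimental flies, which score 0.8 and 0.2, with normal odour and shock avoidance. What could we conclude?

Let's list what separates the affected flies from their comparisons, besides loss of the kinase. Against wild type, they carry GFP inside both copies of the protein, which could impair it. But the unshifted experimental flies and the homozygotes lacking either transgene carry that same insertion, and all score like wild type. Even a tag that failed only when warm would show up in the shifted homozygous controls. We can dismiss the insertion as the cause of a fall from 0.5 to 0.2.

Against their unshifted siblings, they have spent three days at 28°C. Every other shifted group remembers normally, so warmth alone doesn't explain it. Some degradation may occur at 18°C, but the unshifted flies share that developmental history and have normal memory.

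We are left with stronger deGradFP expression itself, which doesn't strictly cancel because only the experimental genotype has both driver and effector. To explain the result, it would have to remove over half of three-hour performance independently of its target while sparing immediate performance, which relies on the same neurons. That is much less likely than a GFP-directed reagent depleting the tagged kinase. Expressing it in untagged flies would check this directly.

We can reasonably conclude that adults need Meng-Po in P247-expressing mushroom body neurons for normal three-hour odour-shock memory. Immediate performance and sensory responses are preserved under these conditions, although scores near 0.8 don't exclude a subtler contribution to acquisition.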